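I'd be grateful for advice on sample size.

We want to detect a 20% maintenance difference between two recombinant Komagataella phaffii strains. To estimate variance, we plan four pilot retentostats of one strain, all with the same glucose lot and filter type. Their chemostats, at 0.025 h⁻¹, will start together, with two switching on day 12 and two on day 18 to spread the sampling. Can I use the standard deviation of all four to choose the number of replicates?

Before doing that calculation, look at how your replicates are prepared: they reach the same test after unequal waits. Prior culture leaves a physiological imprint, so material that is treated identically from then on can still respond differently. Stem cell workers see this when the medium used for routine growth alters, inexplicably so far, the purity of the blood vessel progenitors they later make.

Your equivalent is time in the chemostat. It could split the pilot into two clusters, and you would read the gap as random noise. You might then book far too many reactors, or abandon a feasible comparison.

For K. phaffii at your dilution rate, the eighteen-day phase can give nearly twice the maintenance of the twelve-day one, with poorer viability and biomass yield. Only one strain supports this and the cause is unknown, but it would dwarf your 20%. Spread the work by staggering inoculations. Switch every vessel at confirmed steady state after about seven volume changes, calculate variance from those matched runs, and keep that duration for both strains afterwards.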